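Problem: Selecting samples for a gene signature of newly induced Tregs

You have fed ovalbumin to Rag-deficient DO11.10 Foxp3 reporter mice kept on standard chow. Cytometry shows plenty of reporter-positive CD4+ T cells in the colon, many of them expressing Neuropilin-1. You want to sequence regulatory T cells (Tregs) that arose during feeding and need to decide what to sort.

The intestine of this strain can be rich in Tregs before ovalbumin is ever given. Their share of CD4+ T cells may surpass wild type, although the thymus lacks them and the spleen holds very few. Sorting every reporter-positive cell could therefore mix older residents into your signature.

**Check:** Before booking the sequencing, measure Treg counts and percentages in untreated littermates, covering thymus, spleen and each tissue you will sort. Do this for every diet you use. The evidence is limited and varies between laboratories, so your own mice must settle it.

**Fix:** If residents are present, transfer sorted naive Foxp3-negative DO11.10 cells into congenically marked hosts, feed ovalbumin, and collect only donor cells that become Foxp3+. Sequence Tregs from untreated mice separately for comparison.

**Avoid:** Do not discard Neuropilin-1-positive cells as thymic. Residents can resemble thymic Tregs in that marker, Helios and DNA demethylation, so none establishes origin. Purified casein diet is also insufficient alone, because it shrinks the resident population without eliminating it.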